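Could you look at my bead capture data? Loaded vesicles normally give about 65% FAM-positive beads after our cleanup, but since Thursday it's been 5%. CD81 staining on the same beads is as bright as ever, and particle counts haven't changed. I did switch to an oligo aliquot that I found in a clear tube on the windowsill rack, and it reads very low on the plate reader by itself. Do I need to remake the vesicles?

No, your vesicle stock is very probably fine. The likely problem is that the FAM on that oligo has bleached in the daylight. It reads low by itself, while the unchanged CD81 staining and particle counts show that the vesicles are still there and being captured.

To confirm, read the suspect aliquot beside one stored frozen in the dark, at the same dilution in the same buffer at about pH 8, since FAM is dim in acid. Check their absorbance too, if they are concentrated enough. A normal A260 with a weak peak near 495 nm means the dye is damaged, whereas a drop in both suggests a more dilute aliquot. Either way, discard it, and reorder if you have no protected stock.

Then load a small portion of your existing vesicles with good oligo and repeat the bead assay, with unloaded vesicles as the negative. I'd expect you to be back near 65%. If it stays low despite a bright oligo, run any older loaded sample you have to check the cytometer's FAM channel, then look at what else changed in loading or cleanup on Thursday.

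Anything loaded with the windowsill aliquot will need repeating from unloaded stock, as the fluorescence won't recover. Keep single-use aliquots in amber or foil-wrapped tubes at −20 °C.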